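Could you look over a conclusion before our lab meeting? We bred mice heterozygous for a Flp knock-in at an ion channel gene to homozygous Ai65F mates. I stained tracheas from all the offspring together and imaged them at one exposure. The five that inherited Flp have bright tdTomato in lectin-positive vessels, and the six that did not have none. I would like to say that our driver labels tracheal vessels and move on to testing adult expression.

Your conclusion is sound. Tracheal vessels can mislead in Ai65F because the reporter sometimes lights them up on its own, which shows as labeling in animals without Flp. Your six Flp-negative littermates carry the same single reporter copy, and their tracheas stayed dark under identical processing. The vascular signal therefore depends on your driver. Present the two genotypes side by side and state that the driver labels these vessels. Then proceed with in situ hybridization on adult trachea to learn whether the channel is still transcribed there, since the label persists after earlier expression.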